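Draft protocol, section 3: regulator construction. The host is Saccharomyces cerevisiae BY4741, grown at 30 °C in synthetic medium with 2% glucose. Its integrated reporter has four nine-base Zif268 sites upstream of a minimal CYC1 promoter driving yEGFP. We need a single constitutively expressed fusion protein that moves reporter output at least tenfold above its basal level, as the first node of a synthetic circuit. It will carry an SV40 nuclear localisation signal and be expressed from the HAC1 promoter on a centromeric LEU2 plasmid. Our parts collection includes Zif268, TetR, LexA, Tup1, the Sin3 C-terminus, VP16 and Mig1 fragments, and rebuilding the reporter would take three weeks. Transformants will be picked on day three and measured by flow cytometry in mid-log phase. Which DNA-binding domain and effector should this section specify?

The reporter largely fixes the DNA-binding domain. Its upstream sites are recognised by Zif268, whereas TetR and LexA would need their own operators and a three-week rebuild, with no evident benefit for a constitutive node.

The direction of regulation is equally constrained. Output must rise at least tenfold, and a minimal CYC1 promoter without its native activating sequences has low basal activity. Tup1, the Sin3 C-terminus and Mig1 fragments serve as repressors, leaving VP16 as the activator. It works well in yeast, and four binding sites should recruit enough to give a large increase from a low baseline.

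The HAC1 promoter might raise concern because Hac1 protein is normally made only during the unfolded protein response. That control, however, depends on the HAC1 intron pairing with the 5′ untranslated region to block translation. The promoter is transcribed in unstressed cells, and a fusion lacking the intron escapes the block. Its moderate output from a centromeric plasmid also limits the risk of the growth burden associated with heavily expressed VP16.

Glucose is not a persuasive obstacle either. Carbon regulation of native CYC1 acts mainly through the upstream sequences that a minimal promoter lacks. Endogenous Mig1 binds GC-rich sites somewhat like those of Zif268, but it prefers a distinct motif with an AT-rich flank, and nothing stated suggests that it occupies this reporter. Zif268 needs no added ligand, the SV40 signal functions in yeast, and BY4741 supports LEU2 selection. Three days is normal for picking transformants, and regrowth to mid-log phase allows ample time for yEGFP to accumulate and mature.

Section 3 should specify the three-finger Zif268 DNA-binding domain fused to the VP16 activation domain, with the SV40 nuclear localisation signal, expressed from the HAC1 promoter on the centromeric LEU2 plasmid as drafted. Confidence is high that this is the right pairing, and reasonably high that it will exceed tenfold activation with the existing reporter.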